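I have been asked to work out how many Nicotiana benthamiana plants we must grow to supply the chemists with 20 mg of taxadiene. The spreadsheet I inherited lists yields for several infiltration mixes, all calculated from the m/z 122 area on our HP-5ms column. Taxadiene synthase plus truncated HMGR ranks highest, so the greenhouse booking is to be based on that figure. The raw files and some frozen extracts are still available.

My plant count will be 20 mg divided by recoverable taxadiene per plant, so everything rests on that top figure. I cannot trust it yet. In this species, truncated HMGR strongly raises a native compound that runs about 0.1 minute ahead of taxadiene and also gives 272, 257, 122 and 107. If both were integrated together, I could book several times too few plants, however well the replicates agree.

First I will look in full scans for 218, 203, 175 and 147 on the front of the peak, reinjecting if necessary. I also need leaves given truncated HMGR without the synthase, since a peak there cannot be our product.

If the compound is present, I will change the oven program until a blend of that extract and a synthase-only extract resolves. Then I will rerank the mixes using only the peak with taxadiene's full spectrum. Subtracting the control will not do, because the synthase might alter the background. Until then, I will budget from the synthase-only yield and mark the top entry as undetermined.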